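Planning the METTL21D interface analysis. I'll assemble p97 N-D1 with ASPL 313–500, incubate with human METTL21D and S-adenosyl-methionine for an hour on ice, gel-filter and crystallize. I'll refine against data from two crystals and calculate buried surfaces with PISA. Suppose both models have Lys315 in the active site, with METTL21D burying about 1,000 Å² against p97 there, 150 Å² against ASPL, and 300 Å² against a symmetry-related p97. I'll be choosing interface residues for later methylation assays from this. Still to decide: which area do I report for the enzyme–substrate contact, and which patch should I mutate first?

The three areas describe different things. The 1,000 Å² patch is a respectable size for an enzyme–substrate interface, appears in both models and places the known target lysine in the active site. The 150 Å² against ASPL is a slight contact with a different protein. The 300 Å² against a symmetry mate is typical of crystal packing. Neither belongs in the substrate total.

Could omitting D2 have removed the main binding surface? Lys315 lies in D1, and the enzyme has bound N-D1 well enough to crystallize in a catalytically sensible position with a substantial interface. Any additional D2 contact might adjust affinity, but the enzyme would still have to engage this surface to methylate Lys315. The truncation therefore changes neither the area measured nor the choice of patch.

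I'll report about 1,000 Å² for the METTL21D contact with p97 N-D1, giving the value from each crystal and stating that it is the area buried on METTL21D. I'll list the ASPL and lattice contacts separately.

I'll mutate the patch surrounding Lys315 first, choosing METTL21D side chains that are well buried or make hydrogen bonds or salt bridges to p97 in both models. Leaving the catalytic and SAM-binding residues intact, and comparing properly folded mutants with wild type, will let the methylation assays test substrate recognition.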